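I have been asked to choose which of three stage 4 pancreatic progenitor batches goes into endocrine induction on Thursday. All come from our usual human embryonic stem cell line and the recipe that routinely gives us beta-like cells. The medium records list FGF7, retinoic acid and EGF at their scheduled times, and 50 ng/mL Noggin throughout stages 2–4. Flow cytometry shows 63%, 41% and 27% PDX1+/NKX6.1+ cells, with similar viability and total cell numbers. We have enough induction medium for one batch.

The usual approach is to take the batch with the most PDX1+/NKX6.1+ cells, and its flaw is that this count can include cells that also express intestinal genes. Such a culture can look excellent at stage 4 and then make almost no C-peptide. If that were a concern, I would co-stain for CDX2 and divide the triple-positive count by the whole PDX1+/NKX6.1+ count.

That problem arises when progenitors are patterned without BMP inhibition, though. Our records show Noggin at 50 ng/mL across stages 2–4, which is exactly what I would add to correct it. Nor am I being asked to approve a shorter course or a different inhibitor, either of which would need its own endocrine comparison. These are three runs of a recipe that already works in this line, so I have no reason to hold them for another stain.

The ordinary ranking will do. I will put the 63% batch into induction on Thursday and read C-peptide/NKX6.1 at the end, as we always do.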